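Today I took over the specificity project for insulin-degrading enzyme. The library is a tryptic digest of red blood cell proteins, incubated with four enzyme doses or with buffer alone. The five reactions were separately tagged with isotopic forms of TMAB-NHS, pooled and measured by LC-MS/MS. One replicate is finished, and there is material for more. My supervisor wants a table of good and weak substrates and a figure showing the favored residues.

Before drawing anything, I need to ask what else could shrink a peak. Each tag was made separately and may contain impurities that iodinate Tyr and His or cyanylate Cys. The ratio I see is the true ratio multiplied by (1 − f_enzyme) / (1 − f_control), where f is the share diverted into side products. If an enzyme channel alone lost 30%, I would call an uncut peptide a weak substrate. Rescaling the channel would not help, since only some sequences suffer.

I'll start with a search that places TMAB on N-termini and Lys and accepts nontryptic C-termini. The variable modifications will be oxidized Met, singly and doubly iodinated Tyr and His (+125.897 and +251.793 Da), and cyanylated Cys (+24.995 Da). Each accepted match needs one tag per free amine, a sensible charge, and b or y assignments for most major fragments.

Then comes the decision that matters most. Any sequence with Cys, Tyr or His leaves the analysis, however it behaves. It is tempting to delete just the modified hits, but that would keep their depleted parents, and I may never detect some side products. I should budget for losing around half the library.

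For what remains, I'll work out 1 − enzyme intensity / buffer intensity. Good substrates need at least 60% at the largest dose and weak ones 20–60%, with a steady trend across doses. Growing peaks get their own product table.

In the second replicate I'll move every tag to a different dose and see which of the two each loss follows. I don't yet know whether our batches are affected, so I'll also put all five tags on identical untreated aliquots and compare the scatter of kept and rejected peptides. The exclusion stands unless those channels match and side products are negligible.

The figure will show Cys, Tyr and His as untested, so nobody reads them as disfavored. A label-free run could fill that gap.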